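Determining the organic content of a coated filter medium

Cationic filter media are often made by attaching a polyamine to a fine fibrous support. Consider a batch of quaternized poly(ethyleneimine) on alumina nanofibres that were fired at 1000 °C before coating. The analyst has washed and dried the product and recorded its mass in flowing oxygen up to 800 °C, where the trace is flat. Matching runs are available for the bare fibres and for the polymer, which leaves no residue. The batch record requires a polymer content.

The customary procedure assigns the mass lost on heating to polymer, after allowing for the bare support. Its weakness is the assumption that the support behaves identically with and without its coating. Oxidized carbon nanotubes bearing polyamines appear, on limited evidence, to violate this by burning alongside the polymer. The apparent loading can then be double or triple the real one, and nitrogen elemental analysis is used instead.

Here, however, the support is fired alumina. It is already a fully oxidized ceramic and has no carbon framework to lose, so the customary procedure is appropriate.

Take the mass after moisture has gone as the starting value, and read the final mass from the flat end of the trace. Calculate the fraction remaining, R, for both coated and bare fibres. Since the polymer leaves nothing behind, its weight percentage equals 100 × (1 − R_coated/R_bare). Dividing by R_bare allows for the slight loss from the alumina surface. Repeat the run to establish precision, and enter the mean in the batch record.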